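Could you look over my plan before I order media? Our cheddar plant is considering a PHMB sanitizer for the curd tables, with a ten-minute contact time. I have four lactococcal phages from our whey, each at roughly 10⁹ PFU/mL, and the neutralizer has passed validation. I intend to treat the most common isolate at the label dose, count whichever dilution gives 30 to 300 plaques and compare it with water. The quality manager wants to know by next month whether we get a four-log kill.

The most valuable change is to add contact times and read the whole dilution series. PHMB may gather live phages into bundles that each form a single plaque. Bundles of ten would look like 90% kill with nothing destroyed, and your one plate would give no warning. Nor would your neutralizer control, where phage only encounters quenched sanitizer.

Set up three independent trials with at least 10⁷ PFU/mL in 1% whey. Include water, the label dose and concentrations on either side. Withdraw samples before addition and after 2, 10, 20 and 30 minutes, putting 0.1 mL straight into 4.9 mL of neutralizer. Mix and hold all tubes alike. Plate every tenfold step, going past where you expect plaques to run out, as bundles may separate when diluted.

Convert each count separately, using plaques × 50 ÷ (mL plated × dilution). Then ask two questions. Do counts drop tenfold per step? Of N plaques on two adjacent, equally plated dilutions, expect N/11 on the weaker, with standard deviation 0.29√N. For a total of 110, that means about 10, give or take 3. And does the time course stay free of rises larger than the scatter in water?

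If both answers are yes, calculate log₁₀(control ÷ treated) and call it a PFU reduction, since bundles that stay together could pass.

If either answer is repeatedly no, neither average nor choose a favorite plate. Tell your manager that inactivation cannot be quantified and aggregation is suspected. Quote the highest well-supported titer from ten minutes onward as minimum survival. If it exceeds one ten-thousandth of the control, the product misses your target.

Lactococcal evidence for this effect is thin, so seek electron micrographs with and without treatment before saying "kill". Clustered whole particles point to aggregation, and emptied heads or detached tails show damage. An unchanged protein gel proves neither. Finally, test all four isolates before buying, as their tolerance may differ by logs.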